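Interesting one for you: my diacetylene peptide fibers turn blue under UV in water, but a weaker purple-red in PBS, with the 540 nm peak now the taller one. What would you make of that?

Most likely PBS is changing how the molecules pack. The 540 nm peak is the red form of polydiacetylene, with a more twisted backbone than the blue form near 640 nm. Salt screening, phosphate binding to cationic residues or a pH shift can all cause that strain, and the weaker color suggests less polymer is forming too. Unbuffered peptide solutions are often acidic from residual TFA, so pH may be the biggest difference between your samples.

The quickest test is to polymerize in water, then add a ninth of a volume of 10x PBS. If it reddens, the buffer is switching the finished polymer. If it stays blue, PBS is interfering with assembly or polymerization, and that order of addition is your fix.

To find the ingredient responsible, compare water adjusted to pH 7.4, 150 mM NaCl and 10 mM phosphate at equal peptide concentration. If phosphate is the culprit, switch to Tris or HEPES after irradiation. If it's salt or pH, assemble under the conditions that give blue and exchange gradually. Choose those by the spectrum, since a thicker, more strongly assembled sample can still polymerize less.

Run a short exposure series too, since fibers in PBS may simply pass through blue sooner and then redden and bleach. Any cloudiness or settling would also weaken the apparent color. Red fibers are still polymerized, so they may be perfectly usable unless you need the blue state for sensing.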